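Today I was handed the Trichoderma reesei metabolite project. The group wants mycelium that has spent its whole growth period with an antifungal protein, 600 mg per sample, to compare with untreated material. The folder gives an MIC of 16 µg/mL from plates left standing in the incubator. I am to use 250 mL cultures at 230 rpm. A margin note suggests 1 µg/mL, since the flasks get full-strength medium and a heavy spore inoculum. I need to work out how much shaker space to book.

The MIC came from standing plates, whereas my spores will meet the protein under hard shaking. After that kind of move, growth can vanish near MIC/60 and fall by some 95% near MIC/130, even with stronger medium and more spores. For me those doses would be about 0.27 and 0.12 µg/mL, both far below the suggestion in the margin. I could fill the shaker and harvest nothing.

I cannot treat those ratios as a conversion, since they rest on a single protein and fungus. Nor can I dose pregrown mycelium briefly, because the group wants continuous exposure.

I will first book eight places, for an untreated flask and seven twofold dilutions from 1 down to about 0.016 µg/mL. Vessel, volume, speed, medium, inoculum and harvest time will all match the real run. If the weights do not bracket partial growth, I will extend the range. Then I will repeat the most promising dose, divide 600 mg by its yield per flask and round up. That gives the treated places to book per sample.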